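A hasty reader might conclude that the signalling protein Wnt3a hardly associates with afamin, its carrier in serum. But if the culture serum was routinely heat-inactivated, that complex is depleted, probably because the carrier is damaged. Large Wnt assemblies remain, so the medium still seems well supplied.

Biophysicists can be misled by cold. They judge whether the protein EF-Tu is open or compact from energy transfer between two attached dyes. Freezing sometimes creates a signal resembling the compact form, for unknown reasons. The cases share a pattern, if not a mechanism: treated material passes for fresh.

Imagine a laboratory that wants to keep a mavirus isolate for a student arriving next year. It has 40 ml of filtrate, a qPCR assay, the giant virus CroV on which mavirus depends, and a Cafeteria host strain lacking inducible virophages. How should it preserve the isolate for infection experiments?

The wait makes a freezer tempting, but temperature treatments can alter delicate structures while leaving plenty to detect. Like the serum and the labelled protein, thawed filtrate could look sound, giving ample qPCR signal while the student's infections fail. Free particles of this kind reportedly lose all infectivity on freezing, though supporting measurements are lacking.

Working with fresh material, as one can with those proteins, won't bridge a year. Fortunately, mavirus can lodge its genome in a host chromosome. Filter the stock twice at 0.22 µm to remove CroV, and give it a week with the recipient strain. Choose cultures with 0.1–0.3 virophage copies per host genome, clone them, and cryopreserve the carriers. Keep CroV refrigerated and renew it every few months. Rehearse the student's recovery now: thaw cells, induce with CroV, and amplify the modest yield once at a low dose in unmodified host.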